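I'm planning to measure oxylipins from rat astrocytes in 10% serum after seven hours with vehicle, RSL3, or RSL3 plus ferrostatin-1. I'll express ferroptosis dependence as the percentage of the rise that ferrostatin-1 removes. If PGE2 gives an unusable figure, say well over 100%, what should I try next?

Your percentage assumes that the inhibitor removes just one component of the signal. Anything else it suppresses lands in the same number. Electrophysiologists face this with gadolinium, which blocks a sodium leak but apparently an opposing current too, distorting the calculated leak.

Your extra component may be resting prostaglandin release, whose loss would inflate the figure. Ferrostatin-1 can lower it in mouse fibroblasts, though astrocytes need checking. Even exactly 100% wouldn't prove dependence.

So repeat with ferrostatin-1 alone added, and see whether it falls below vehicle. Use it as the denominator for co-treatment. Real rescue should give a ratio near one, clearly below RSL3 over vehicle. Include matched cell-free medium too, and claim release only above both it and vehicle, since dying astrocytes might just stop using up the serum's oxylipins.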